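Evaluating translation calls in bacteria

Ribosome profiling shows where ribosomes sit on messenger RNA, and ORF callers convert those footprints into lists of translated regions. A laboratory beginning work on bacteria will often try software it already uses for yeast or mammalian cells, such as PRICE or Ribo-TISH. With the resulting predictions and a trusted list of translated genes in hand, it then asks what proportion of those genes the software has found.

These programs were developed on eukaryotes, and in bacteria they frequently call only a small piece of a gene. Any in-frame piece shares the full gene's stop, so counting matching stops disguises the truncation. Accepting any overlap can inflate sensitivity roughly tenfold. Instead, divide the length shared by a gene and one same-strand prediction by the length of each, and require both ratios to reach 0.7, a conventional cutoff. Recalculate sensitivity at 0.01 and 0.9. Steady values suggest that lengths are about right, whereas a sharp decline calls for inspecting the lost genes for nested fragments.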